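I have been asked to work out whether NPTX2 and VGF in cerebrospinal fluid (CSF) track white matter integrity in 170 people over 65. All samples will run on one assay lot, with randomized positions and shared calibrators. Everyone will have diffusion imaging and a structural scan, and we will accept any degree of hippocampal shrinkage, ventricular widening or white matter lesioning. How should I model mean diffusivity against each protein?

Assay batches are the obvious worry, but one lot, shared calibrators and randomized positions take care of that.

What bothers me more is that these people will differ in ways that can move a reading without the property it stands for changing. Whenever that happens, those with more of the side trait get credited with more of the property. In learning experiments, choosing the poorer option is scored as exploration, yet after rewards switch, a creature of habit earns that score just by sticking with an old favourite.

My equivalent of habit is ventricular size. A roomier fluid space may dilute the proteins, and CSF included in white matter voxels raises diffusivity. People with big ventricles could land in the low-protein, high-diffusivity corner, and I would announce a synaptic link that might not exist.

Keeping only voxels with high fractional anisotropy won't exclude this, nor will adjusting for white matter volume. I'll regress ventricular volume on intracranial volume and save the standardized residual. For each protein and tract, I'll fit diffusivity against protein, age and sex, then add that residual, keeping the same people. I'll report both coefficients with intervals. If one drops substantially, I'll write that I cannot separate it from ventricular enlargement, since the adjustment may also remove real degeneration.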